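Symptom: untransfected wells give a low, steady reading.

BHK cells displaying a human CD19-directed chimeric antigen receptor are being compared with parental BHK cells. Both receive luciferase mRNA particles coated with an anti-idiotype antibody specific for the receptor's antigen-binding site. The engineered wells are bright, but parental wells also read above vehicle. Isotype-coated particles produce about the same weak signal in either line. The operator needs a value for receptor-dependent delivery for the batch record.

Subtract the parental signal from the engineered signal, after normalizing both to cell number and removing their respective vehicle blanks. Enter that difference as receptor-dependent delivery. If the record requires a percentage, divide it by the blank-corrected engineered signal and multiply by 100. Use wells from the same run, with matching doses and exposure times, and include the variation between replicates.

This correction can mislead when untransfected cells make their own version of the target and the antibody binds it. Hamster cells exposed to EGFR-directed particles are one possible case. Part of their apparent background may then be receptor-mediated, and separating it requires competition with free antibody in each line.

Here the coating recognizes the idiotype of an introduced antibody fragment. Hamster kidney fibroblasts have no ortholog of that binding site. The isotype particles also account for the weak reading and show that the two lines have similar nonspecific uptake. Treat the parental value as ordinary background and complete the record, with no additional blocking experiment.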